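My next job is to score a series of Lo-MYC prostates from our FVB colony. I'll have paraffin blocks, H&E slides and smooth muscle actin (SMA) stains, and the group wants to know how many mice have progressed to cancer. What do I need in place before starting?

I'll require stromal extension for every invasive call and order keratin 5. Cribriform intraepithelial neoplasia here often has barely any SMA but some basal cells, so going by muscle alone could exaggerate my total. Could a gland with a complete gap be invading despite its basal cells? That isn't settled, and I can't claim my rule is more accurate. I can keep the distinction visible, though. My sheet gets one column for apparent microinvasion, meaning buds entering stroma, and another for unequivocal carcinoma, meaning infiltrating glands without basal cells, rechecked deeper.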